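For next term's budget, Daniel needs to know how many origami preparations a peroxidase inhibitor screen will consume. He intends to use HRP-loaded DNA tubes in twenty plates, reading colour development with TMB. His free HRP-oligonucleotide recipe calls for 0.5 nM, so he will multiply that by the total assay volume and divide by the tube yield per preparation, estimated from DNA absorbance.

This budget could be wrong many times over, because it treats a tube as equivalent to a free enzyme. Open tubes can be much weaker, especially in ethanol-containing TMB, while other loaded origami can be much stronger. Results are not consistent across labs.

Daniel should first titrate his tubes against free conjugate in the screening mixture, solvent included. Using blank-subtracted initial slopes that rise proportionally with concentration, he should calculate r as tube activity per mole over conjugate activity per mole. He should then cost the screen at 0.5 nM/r, allowing for repeats and purification losses.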